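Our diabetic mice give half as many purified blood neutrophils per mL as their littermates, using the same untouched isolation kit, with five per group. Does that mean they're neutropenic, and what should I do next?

Not on that evidence alone. Purified yield reflects both the number of circulating neutrophils and the fraction your kit recovers. Common diabetic models tend to have normal or raised counts, so my first bet is loss during isolation.

Count them in whole blood next. Stain 25 to 50 µL of EDTA blood for CD45, CD11b and Ly6G, using counting beads and a lyse/no-wash protocol. Bleed both groups by the same route at the same time of day, then purify the rest of each sample to calculate recovery per mouse.

If starting counts are normal or high, stain the bead-bound fraction. Diabetes promotes neutrophil activation and platelet binding, which can drag cells out in aggregates, and adding CD41 will reveal attached platelets. Clean draws, prompt processing and EDTA in the buffer should help. If your protocol includes a density gradient, check the mononuclear layer too, since activated or immature neutrophils can float there. Red cell lysis avoids that loss. Should recovery stay unequal, switch to Ly6G selection or sorting, as you may otherwise be comparing different subsets.

If whole blood counts really are halved, confirm with another bleed or cohort, because counts are noisy with five per group. Then examine the marrow and check for weight loss or illness. If you used streptozotocin recently, allow a few weeks to separate drug toxicity from diabetes.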